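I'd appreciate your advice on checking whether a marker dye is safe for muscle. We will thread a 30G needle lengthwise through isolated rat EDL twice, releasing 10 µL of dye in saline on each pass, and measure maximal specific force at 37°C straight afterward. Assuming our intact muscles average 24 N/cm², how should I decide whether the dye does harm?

Most people would compare the dyed muscles with 24 N/cm², but even a harmless dye would fail that test. Two passes like yours, wet or dry, leave rat EDL about 30% weaker, so plan on roughly 17 N/cm².

Run untreated, needle-only, saline and dye groups on one schedule, with matching passes and handling wherever the needle is used. The first two groups will show how much force the procedure takes. Count the dye as harmful only if it lowers force beyond what you see in the saline-injected muscles.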